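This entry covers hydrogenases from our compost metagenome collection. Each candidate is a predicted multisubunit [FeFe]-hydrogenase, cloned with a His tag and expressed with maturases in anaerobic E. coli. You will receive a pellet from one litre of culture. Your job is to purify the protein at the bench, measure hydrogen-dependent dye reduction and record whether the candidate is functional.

1. Sparge buffers with nitrogen and keep samples under argon. This can preserve activity without a glovebox.
2. Suspend the pellet in 10 mL of nickel-binding buffer with lysozyme, DNase I, 1 mM DTT and, for flavoproteins, 2 mM FMN. The last two guard against oxidation and flavin loss.
3. **Break cells by sonication.** Detergent cocktails seem gentler but can lower activity by well over tenfold, making a functional candidate look dead. Use 20% amplitude in 5-second bursts with 5-second rests, below 10 °C, until protein release plateaus.
4. Centrifuge cold in sealed tubes and purify promptly to limit air exposure.
5. Compare buffers with and without fresh dithionite, after checking resin compatibility, because some hydrogenases reportedly decay faster without it.
6. Record benzyl viologen reduction per milligram for extract and eluate, under hydrogen and under nitrogen. Protein recovery alone does not show that the enzyme survived.
7. Before substituting chemical lysis, test both methods on one divided pellet with matched additives. Our default derives from one enzyme, and others may tolerate detergent.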